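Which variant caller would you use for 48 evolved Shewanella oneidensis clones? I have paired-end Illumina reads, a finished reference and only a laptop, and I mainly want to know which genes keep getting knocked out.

I'd use breseq. It was built for evolved microbial clones and, alongside point mutations and small indels, detects large deletions and insertion sequence (IS) insertions. That matters because S. oneidensis has many IS elements, and ordinary SNP callers miss the knockouts they cause.

Install it through Bioconda, using WSL if you're on Windows. Give it a GenBank reference with the IS elements annotated, including the megaplasmid if your strain is MR-1. Trim adapters with fastp and use the default consensus mode. Setting -j 4 uses four cores, and -l 80 limits coverage to about 80-fold to save time. Allow roughly half an hour to two hours per clone, so a few nights for the set. Try one first to check run time and disk use, then loop through the rest with sleep disabled.

Run the ancestor too, and remove its differences with gdtools SUBTRACT. If you have no ancestral reads, treat mutations shared by all the clones as probably preexisting. Then use gdtools COMPARE to make one table of all 48. Check each clone's unassigned junction and missing coverage evidence as well, because real knockouts can sit there without reaching the table. If many junctions are unresolved, improve the IS annotation with ISEScan and rerun.

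For your ranking, count early stops, frameshifts, deletions and IS insertions within coding sequence as likely knockouts, and tally missense changes separately. Provisionally include short duplications such as a new second copy of 9 bp, even if they look in frame, because many IS elements duplicate their target and breseq may list only that duplication. Check whether the reads there run into an element's ends, or use flanking PCR. Count independent populations per gene, since clones from one flask may share a single event. Group the hits by operon or pathway too, because selection against something like flagellar motility can be spread over many genes.

Snippy is the alternative if you need a first look today, as it takes minutes per clone, but it will miss most IS insertions and large deletions. If the laptop struggles, run breseq on a public Galaxy server that offers it.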